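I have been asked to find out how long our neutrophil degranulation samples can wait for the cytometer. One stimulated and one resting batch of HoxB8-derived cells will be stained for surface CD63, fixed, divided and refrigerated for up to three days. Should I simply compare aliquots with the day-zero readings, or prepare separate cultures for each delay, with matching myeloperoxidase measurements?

I would be comparing conditions through a marker with several origins, which is hazardous when their contributions can change independently. With kinase signaling disrupted, CD63 can stay at half strength although myeloperoxidase release has ceased, probably because other vesicles still deliver it. Inhibition is then underestimated. Resting CD63 can shift as well.

All of that requires living cells whose traffic differs between conditions. Mine will be fixed before they are divided, so aliquots from a batch have identical secretion histories.

The simple comparison will do. I will keep the tubes dark, read resting and stimulated aliquots daily at constant settings, and accept the longest delay that reproduces the day-zero values.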